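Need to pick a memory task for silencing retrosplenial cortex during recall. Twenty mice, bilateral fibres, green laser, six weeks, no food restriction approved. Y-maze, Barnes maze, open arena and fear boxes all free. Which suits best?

I'd use contextual fear conditioning. Recall depends on retrosplenial cortex, learning takes one session, and the test is short enough to silence throughout.

1. Allocate ten opsin and ten fluorophore controls. If they still need injecting, allow three to four weeks for expression.
2. Handle them and habituate them to the cables for five days.
3. Train them tethered with the laser off, giving three minutes of exploration and then three 2-second shocks of 0.5 to 0.7 mA, a minute apart.
4. Test 24 hours later with three minutes of light followed by three without, since freezing tends to wane. Start around 5 to 10 mW per fibre and ramp off to limit rebound.
5. Retest without light the next day to check that the memory survives, and run a laser-on open field to rule out locomotor effects.

Shield the ferrules, since visible light changes the context, and check freezing scores by hand, because cable sway can register as movement.

Choose the Barnes maze if your question is specifically about navigation or shock isn't approved. Allow four to six training days, then silence during a 90-second probe, using an escape box that accommodates the cables. Object location in the arena is gentler and repeatable, but noisy with ten per group, so run it as a within-mouse crossover.

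I'd skip Y-maze novelty preference unless you can pilot your green light in controls first. Blue light during the delay and test can leave even controls at chance, possibly through distraction, so there is no preference to disrupt.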